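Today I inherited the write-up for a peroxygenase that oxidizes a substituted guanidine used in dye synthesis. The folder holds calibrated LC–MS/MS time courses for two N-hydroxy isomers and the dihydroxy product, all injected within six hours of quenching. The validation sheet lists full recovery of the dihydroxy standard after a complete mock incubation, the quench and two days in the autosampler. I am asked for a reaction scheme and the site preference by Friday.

My first question is whether I can treat both monohydroxy compounds as enzyme products. That reading goes wrong when a doubly hydroxylated product sheds a hydroxyl on its own, as dihydroxyarginine can. An apparent intermediate may then be debris from the end product, and I would find out by letting protein-free samples sit and watching which peaks grow.

Here, though, the recovery entry answers the question. The dihydroxy compound itself went through the assay conditions and the workup, and it stayed intact far longer than any real sample waited. It cannot be supplying a meaningful amount of either isomer. I have no reason to spend a week aging vials or to apply a decay correction.

I will read the curves normally. I will fit the early linear region for each isomer, then divide each slope by their sum to get the site preference. Both isomers get solid arrows from the starting guanidine. Their onward arrows stay provisional until each has been tried as a substrate. I will cite the recovery check in the methods and start fitting this afternoon.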